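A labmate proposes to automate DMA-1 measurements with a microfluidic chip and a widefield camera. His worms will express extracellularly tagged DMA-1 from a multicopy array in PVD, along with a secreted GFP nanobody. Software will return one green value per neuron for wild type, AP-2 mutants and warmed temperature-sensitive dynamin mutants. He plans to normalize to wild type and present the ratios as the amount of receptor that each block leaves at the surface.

The chip will speed up imaging, but these ratios cannot be presented as surface amounts. The nanobody marks receptor that is exposed now or was exposed earlier, and a single widefield value merges the two. In PVD, AP-2 mutants are dimmer with this reporter, so he could overlook an uptake defect. The leading explanation is that most normal signal comes from label taken into the cell. Weaker expression, delivery or nanobody supply is still possible.

He should begin by replacing the array with an endogenous tag, as overexpressed DMA-1 enters the axon. Adding red on the cytoplasmic side will let him distinguish biosynthetic receptor, which lacks green, from receptor that has surfaced.

The key step is to resolve the signal in a subset of animals by confocal microscopy. Wild type, AP-2 mutants and worms without the extracellular tag need matching settings and a third-color RAB-7 marker. He should total the puncta and the diffuse green separately. If endosomes hold much of it, the chip's value is no surface measure. Nor can he simply subtract the RAB-7 signal, because the remainder may include other internal compartments.

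Next he should compare red levels, receptor held in the cell body and secretion of nanobody. Only if production and delivery are preserved does a specific drop in endosomal green argue for less uptake.

The dynamin arm needs its own interpretation, since dimming is known only for chronic AP-2 loss. Warming mutants to 32°C for 4 hours, with wild type alongside, is workable and clears directly tagged puncta from the axon initial segment. Dendritic vesicles, mostly of surface origin, show no obvious decline after 5 hours at 30°C. These descriptions are mainly qualitative and the discrepancy is unresolved, so he should count each region himself. Vanishing puncta favor an endocytic source, but surviving ones may have that source too. For survivors, he should verify the block, then consult both colors, endosome markers and AP-2 mutants, remembering that even those retain moving dendritic vesicles of unidentified origin.

He should use the chip to survey labeled receptor, and take surface amounts from extracellular pHluorin briefly quenched with membrane-impermeant acid in exposed neurons.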